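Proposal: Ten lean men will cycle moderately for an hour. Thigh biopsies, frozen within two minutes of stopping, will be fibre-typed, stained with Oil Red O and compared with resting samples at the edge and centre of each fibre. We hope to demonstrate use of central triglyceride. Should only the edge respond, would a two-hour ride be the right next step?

Review: Refilling of stores before sampling is the obvious concern, but two minutes allows very little of that. I would look instead at your reliance on one detector to declare a region unchanged. Wherever a method sees some places better than others, a real change in the poorly seen place can pass for no change. Here that place is the fibre centre, probably because background hides droplets while membrane lipids add signal at the edge. You could put volunteers through more biopsies to provoke a loss that had already happened.

Oil Red O can show purely peripheral depletion where BODIPY 493/503 shows similar losses in both regions. Before lengthening the ride, fix spare cryosections, label fibre type and laminin, and stain with BODIPY for 20 minutes in darkness. Mount each man's pair on one slide, image within about a day, and test the region-by-time interaction. If the first dye missed a central fall, this should reveal it.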